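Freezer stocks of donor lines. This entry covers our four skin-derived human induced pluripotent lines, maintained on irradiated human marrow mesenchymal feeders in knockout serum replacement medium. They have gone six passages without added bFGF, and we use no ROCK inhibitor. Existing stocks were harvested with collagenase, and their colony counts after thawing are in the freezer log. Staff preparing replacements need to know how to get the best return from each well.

1. Dissociate to single cells with Accutase at 37°C. On these feeders they can give more colonies than conventional clumps, plausibly because their numbers offset poor individual survival.
2. Dilute, strain out aggregates, pellet, and freeze one well per vial by our DMSO procedure, keeping yields comparable.
3. Recover on fresh mesenchymal feeders entirely without added bFGF, which suppresses recovery here.
4. Test against matched clump vials before banking, because evidence is thin. Compare mean day 12 undifferentiated colony counts, each divided by the fraction of a vial seeded per well.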